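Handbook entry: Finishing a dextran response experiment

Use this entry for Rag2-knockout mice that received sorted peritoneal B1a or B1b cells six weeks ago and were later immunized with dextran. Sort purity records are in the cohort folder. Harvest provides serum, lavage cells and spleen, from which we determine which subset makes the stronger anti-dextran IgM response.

1. Label serum and counted lavage by animal, because the analysis needs paired values.
2. Gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, then split by CD5 against staining and wild-type controls. This order keeps CD5-negative cells in view.
3. **Count both subsets in every recipient**, using live lavage cells × subset fraction of live cells. Even clean B1a sorts can yield mixed recipients, so group means and normalization to total B cells can conceal a difference.
4. Graph those counts by group first. Drift is thinly documented and inconsistent between labs, so check each cohort. Groups that kept their phenotype can be compared directly.
5. Plot anti-dextran IgM against each count, with Spearman correlations. Look within groups too, since pooling can create a trend. Titers that follow B1b numbers in both groups suggest CD5-negative responders.
6. Repeat with total B1 number and review total IgM, because overall engraftment may explain the pattern.
7. Count splenic antibody-secreting cells and stain unimmunized recipients, because activated cells migrate and may lose CD5.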